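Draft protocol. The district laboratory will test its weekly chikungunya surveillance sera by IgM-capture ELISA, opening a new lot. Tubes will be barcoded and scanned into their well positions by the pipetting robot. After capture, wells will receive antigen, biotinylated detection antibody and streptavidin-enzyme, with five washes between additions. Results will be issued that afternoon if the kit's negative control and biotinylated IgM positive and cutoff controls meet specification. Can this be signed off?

Comments. Sample mix-ups are the usual fear in routine batches, but scanning each tube into position deals with them.

The weakness is in the release rule, which approves a whole sequence of reactions on the strength of a material that needs only the first and last. With the middle left unobserved, a failure there removes real signals while every indicator stays normal.

In this kit, the middle consists of antigen and detection antibody. The biotinylated controls link the capture surface straight to streptavidin, so they can meet specification on a plate incapable of detecting any patient. The errors would all be false negatives, and the start of an outbreak would be reported as another quiet week. Sign-off should wait until release depends on a genuine chikungunya IgM serum, through these amendments.

1. Before a lot enters service, test 8 to 10 known sera with negative, weak and strong results, preferably in parallel with a lot known to work.
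2. Reserve wells in every run for a negative serum and an independently confirmed, weak but reproducible chikungunya IgM serum.
3. Log the weak serum's optical density and ratio to cutoff, setting limits at the mean plus or minus three standard deviations from repeated good runs.
4. Issue negatives only if it reads positive in the same run. Otherwise reject the run, even with perfect kit controls, and retest with working reagents or refer the samples.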